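A microscopist would naturally assume that more fluorescent protein makes a better picture. Yet when fluorescent Cas9 is steered to a messenger RNA by a guide RNA, strong expression can yield no useful labelling. There is probably too little guide to go round, and the unloaded protein simply adds background.

Now consider a plant immune receptor, RPS4. Some mutations stop its isolated signalling domain from killing leaf cells, yet look harmless when the whole receptor is overexpressed with its partner. Possibly sheer quantity makes up for the defect, although the intact complex may just signal differently. In both cases, plentiful protein seems to bury the contrast we came to see.

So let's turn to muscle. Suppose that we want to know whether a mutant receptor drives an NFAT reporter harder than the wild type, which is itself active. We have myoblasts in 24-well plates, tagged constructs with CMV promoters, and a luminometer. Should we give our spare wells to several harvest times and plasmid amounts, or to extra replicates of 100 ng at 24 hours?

Once again we're asking a protein in great supply to reveal a fine distinction. Our receptor may outnumber something it needs, as Cas9 probably outnumbers its guide. Our wild type could then give a full response, like the weakened plant receptor, and we'd wrongly call the variants equal. Replicates would only make that mistake more precise. And whereas the microscopist can add guide, we don't know what would run short.

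In pre-osteoblasts, a roughly threefold gap between variants can vanish by 24 hours, probably through saturation, even with indirect signalling. In myoblasts that's a suspicion, so spend the wells on checking it. Harvest one set at about 9 hours. For the 24-hour set, double the receptor plasmid stepwise from 6 ng, holding reporter and total DNA fixed. Then compare the variants where both stand above the neutral control, both still respond to more plasmid or time, and a blot shows equal protein.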